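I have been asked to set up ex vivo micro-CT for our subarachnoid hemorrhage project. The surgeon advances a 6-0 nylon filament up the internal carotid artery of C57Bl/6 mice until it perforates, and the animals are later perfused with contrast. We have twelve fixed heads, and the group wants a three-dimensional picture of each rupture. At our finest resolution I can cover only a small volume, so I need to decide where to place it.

A quick scan centered on the carotid bifurcation would probably show intact artery and leave most ruptures outside the frame. In this strain the internal carotid bends sharply just after entering the skull, and the stiff filament usually seems to exit there. I will start my volume at the carotid canal and tile past the bifurcation into the proximal anterior cerebral artery, since sites vary between animals and probably with strain or filament size. The evidence is limited, so I will first trace filaments left in place in freshly euthanized pilot mice.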